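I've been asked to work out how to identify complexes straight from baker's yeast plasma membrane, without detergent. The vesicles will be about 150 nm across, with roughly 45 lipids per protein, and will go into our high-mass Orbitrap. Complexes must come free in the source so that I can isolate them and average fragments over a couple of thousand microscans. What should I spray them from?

The nearest recipes are for synthetic liposomes, which resemble my sample in shape but hardly in composition. When a treatment's job is to clear away surrounding material, the strength required probably depends on how much surrounds each target. A recipe for a dilute model may also make no provision for a crowded sample sticking together.

Liposomes have up to 1,000 lipids per protein, around twenty times what I'll have. Their strong superchargers may be unnecessary, and aggregation could end my spray halfway through an average. I'd get survey peaks and no identities.

So I'll choose the strength by the lipid ratio. For similarly crowded bacterial vesicles, plain glycerol gives enough supercharging for release and keeps the spray going for hours. I couldn't have deduced that, and would normally wash it out. The evidence is limited to one bacterial system, so for yeast it's only a reasonable bet.

I'll clean up on a 100 kDa filter and finish in 500 mM ammonium acetate, 5% (v/v) glycerol and about 300 μg/mL protein. I'll run a glycerol-free aliquot alongside, with matching 4–5 μm emitters and identical settings. If the bet is right, the glycerol sample should resolve more complexes without collision-cell activation and last through a whole fragmentation acquisition.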